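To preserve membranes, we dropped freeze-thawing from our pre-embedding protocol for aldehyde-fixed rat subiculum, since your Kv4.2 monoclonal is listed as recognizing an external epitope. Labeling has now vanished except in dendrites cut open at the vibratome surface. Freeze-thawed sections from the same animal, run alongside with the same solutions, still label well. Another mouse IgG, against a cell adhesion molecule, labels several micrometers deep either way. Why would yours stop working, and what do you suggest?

Most likely, the antibody needs to reach the inside of the dendrite to bind in your tissue. If it is clone K57/1, it was raised against the extracellular S1-S2 loop, but in aldehyde-fixed rodent brain it specifically labels the cytoplasmic side of the membrane, for unknown reasons. That would explain why only cut dendrites label without permeabilization. Your freeze-thawed sections show that it is active, and the other IgG shows that antibodies can penetrate the extracellular space.

For your next run, I would restore a gentle freeze-thaw. Cryoprotect the sections in 25 to 30% sucrose until they sink, use one rapid cycle, and incubate with primary for about 48 hours at 4°C. Collect ultrathin sections just below the damaged surface, where labeling and preservation overlap best. You could compare 0.01 to 0.05% saponin on a few sections, but avoid Triton, which extracts membranes heavily.

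Send us the clone and lot numbers so we can confirm the immunogen. If you used immunogold, check the side in your freeze-thawed sections by scoring particles along cleanly cross-sectioned plasma membranes. Expect them on the inner side. Gold mainly over organelles would instead suggest masked surface channels and a detectable internal pool. To confirm specificity, compare with an antibody to the cytoplasmic C-terminus and, if available, identically processed knockout tissue.

If you must avoid permeabilization, you will need an antibody shown to label intact cells after your fixation. To see whether this one can bind from outside at all, apply it to live Kv4.2-expressing cells for about 30 minutes at 4°C, ideally with a KChIP coexpressed to promote surface delivery. Compare them with fixed cells, with and without permeabilization, and include untransfected controls. Labeling only after permeabilization points to an internal binding site. Live labeling that disappears after fixation suggests that fixation masks or displaces the epitope, in which case try shorter fixation with little or no glutaraldehyde.

If the main goal is surface channel density, SDS-digested freeze-fracture replica labeling is a good alternative. Inspect both faces, but expect K57/1 on the protoplasmic face (P-face).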